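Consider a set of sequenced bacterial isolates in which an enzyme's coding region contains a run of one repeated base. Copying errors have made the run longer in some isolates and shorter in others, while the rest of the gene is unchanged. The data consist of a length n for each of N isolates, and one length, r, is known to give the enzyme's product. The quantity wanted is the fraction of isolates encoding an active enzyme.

First set aside, as unresolved, every untested length that differs from r by a nonzero multiple of three. The reason follows from how the run is translated.

Slippage changes the length by d = n − r bases, and ribosomes read triplets, so three cases arise. When d = 0, the protein is the proven one, and these A isolates are predicted ON. When d is not divisible by three, downstream codons are scrambled, implying OFF unless the functional portion is already complete. When d = 3k for a nonzero integer k, downstream codons survive, but the protein gains or loses |k| residues. Arithmetic cannot tell whether these U isolates tolerate that change, and even one residue can disable an enzyme.

If none tolerates it, the predicted active fraction is A/N. If all do, it is (A + U)/N. Report that interval. Equating frame with function silently selects its top, overcounting by up to U/N.

The evidence, limited to one enzyme, supplies no general probability of tolerance. Only assaying each length, in several independent isolates with active and frameshifted controls, shrinks U.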